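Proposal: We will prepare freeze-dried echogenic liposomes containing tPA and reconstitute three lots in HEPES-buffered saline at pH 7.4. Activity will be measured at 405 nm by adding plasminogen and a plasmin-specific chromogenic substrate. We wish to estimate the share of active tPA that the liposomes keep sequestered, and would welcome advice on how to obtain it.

Review: The obvious method compares intact and lysed samples, which takes a blocked source to be truly silent. That can fail, as with a mouse reporter that lights up some vessels, for unknown reasons, without the enzyme meant to activate it. Enclosed tPA can likewise cleave small peptides and be scored as external. Labs differ on this, so anyone using a direct peptide assay should check for activity that survives the inhibitor PAI-1 unless detergent is added, since that measures the enclosed pool.

The error requires tPA's substrate to reach it, however. Yours is plasminogen, a large protein from which enclosed tPA is shielded, and your chromogenic substrate only reports the resulting plasmin.

The ordinary comparison is therefore suitable. Treat one portion with 0.5% Triton for five minutes and another with buffer, dilute both, and read against tPA standards in matching buffers. Report lysed minus intact activity as a percentage of lysed activity.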